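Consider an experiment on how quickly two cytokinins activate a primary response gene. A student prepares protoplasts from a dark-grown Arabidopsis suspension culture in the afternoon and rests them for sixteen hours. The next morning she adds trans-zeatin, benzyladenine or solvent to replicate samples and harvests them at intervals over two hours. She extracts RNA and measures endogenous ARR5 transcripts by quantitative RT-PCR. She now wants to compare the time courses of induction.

An overnight rest causes trouble when the readout is light from a transfected ARR5 promoter-luciferase reporter. Basal light rises and masks induction, presumably because luciferase accumulates. Such assays should start about six hours after transfection, with co-expressed ARR2 to enlarge the weak response.

This student, however, measures endogenous transcripts, which respond similarly at six and sixteen hours. No reporter protein contributes to her signal, so she can keep her schedule and needs no ARR2. She should normalise ARR5 to stable reference genes, divide by the time-matched solvent control and compare the curves as usual.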